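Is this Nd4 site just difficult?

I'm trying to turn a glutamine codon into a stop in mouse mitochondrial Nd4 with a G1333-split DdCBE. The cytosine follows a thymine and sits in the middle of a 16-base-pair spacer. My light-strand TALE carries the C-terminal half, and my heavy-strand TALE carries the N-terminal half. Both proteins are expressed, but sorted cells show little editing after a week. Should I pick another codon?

**Best answer:** With this split, editing of a central cytosine tends to favour the strand recognized by the TALE carrying the N-terminal half. Your glutamine cytosine is on the coding strand, which is light, so swap the halves before abandoning the codon. Put G1333-C on the heavy-strand TALE, opposite the target, and G1333-N on the light-strand TALE. Evidence for light-strand targets is thin, so sequence both versions side by side. If genome-wide off-target editing exceeds that in untreated cells, lower expression with a 3′ hammerhead ribozyme, T2A linkage or both, then recheck your target.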